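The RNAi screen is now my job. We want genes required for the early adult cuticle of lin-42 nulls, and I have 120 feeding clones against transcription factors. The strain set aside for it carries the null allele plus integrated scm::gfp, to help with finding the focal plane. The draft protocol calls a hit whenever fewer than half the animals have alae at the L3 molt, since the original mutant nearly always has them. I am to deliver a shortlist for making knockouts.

That cutoff borrows its baseline from a different strain. The scm::gfp array alone can almost eliminate precocious alae in a lin-42 null, so even empty vector could pass as a hit, and we would knock out irrelevant genes. The evidence rests on one allele, so I will first score about 20 marked and 20 unmarked mutants by DIC, fed and staged together on empty vector. If the marker suppresses, I will screen unmarked animals, or validate elt-5::his-24::mCherry the same way. Every shortlisted gene must also suppress with no reporter present.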